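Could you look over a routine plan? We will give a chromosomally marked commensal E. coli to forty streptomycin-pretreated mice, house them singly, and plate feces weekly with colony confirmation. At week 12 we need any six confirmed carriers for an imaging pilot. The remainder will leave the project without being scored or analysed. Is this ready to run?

Fecal culture does ask for two things, residence and detectable shedding, and a test with a second hurdle overlooks cases that clear only the first. Strains can stay in the gut through 7 to 12 weeks of negative pellets. That is why final colonization or mutant rescue is judged by plating separate gut segments, including those of fecal-negative mice.

For this to mislead you, however, you would have to draw a conclusion from a negative. You only need six positives. Some of the remainder may well be carriers, but overlooking them cannot make a confirmed carrier any less colonized.

Go ahead as written. Plate fresh pellets on your selective medium, confirm the colonies as planned, and take six mice that are still positive at week 12.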